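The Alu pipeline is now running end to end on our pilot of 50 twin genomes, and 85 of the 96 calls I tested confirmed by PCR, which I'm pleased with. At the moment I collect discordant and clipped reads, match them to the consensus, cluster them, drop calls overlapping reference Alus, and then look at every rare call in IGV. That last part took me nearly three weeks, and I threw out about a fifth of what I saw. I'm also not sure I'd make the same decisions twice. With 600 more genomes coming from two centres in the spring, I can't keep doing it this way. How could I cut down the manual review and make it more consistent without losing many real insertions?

I'd turn your IGV decisions into an automatic score and review only the borderline calls. Your three weeks of work have already given you a labelled training set.

- Merge calls across samples, within about 50 bp, and regenotype every site in everyone. You then review each site once and recover weakly supported carriers.
- Widen your mask. Ordinary pairs reaching into reference Alus can mimic insertions, so drop calls supported only by pairs within about one fragment length of one. Exempt uniquely anchored split-read calls, validating some if your reads are short. Also drop the few calls within 200 bp of RepeatMasker's 7SLRNA annotations, which resemble Alu but are classed separately. Both widths are starting points, so check how many good pilot calls they cost.
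- Extract the features you judge by eye: split reads on each side, discordant pairs, anchor mapping quality, allele balance, local depth, poly(A) tail, target site duplication and overlap with segmental duplications.
- Sort sites into accept, review and reject. At 30x, I'd start by accepting those with at least two split reads per junction, anchor mapping quality of 20 or more, a poly(A) tail and a 7 to 20 bp duplication. Reject only those with several bad features, since real insertions often lose one junction to the poly(A).
- Tune the thresholds against your pilot decisions, aiming to review about a tenth of rare sites. If simple rules leave too many, try a random forest, keeping twin pairs and shared sites out of opposite sides of the training and test split.
- Review from IGV batch snapshots with a short written checklist, recording a reason for each rejection.

Before tuning, rescore 100 pilot calls blind. That measures your consistency and shows which criteria need tightening. Keep the PCR results as a separate check, remembering that if you tested only calls that passed review, they say nothing about what you lost. Testing 20 to 30 rejects would fill that gap.

Any monozygotic pairs give you a free sensitivity check, as nearly every real call should appear in both twins. Systematic artefacts will too, so concordance alone isn't proof. Keep convincing discordant calls for manual review.

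In spring, run about 25 genomes from each centre first and compare insert sizes, depth and calls per genome, adjusting the Alu mask to their fragment lengths. Then freeze the thresholds, and audit around 50 accepted and 50 rejected sites per centre.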